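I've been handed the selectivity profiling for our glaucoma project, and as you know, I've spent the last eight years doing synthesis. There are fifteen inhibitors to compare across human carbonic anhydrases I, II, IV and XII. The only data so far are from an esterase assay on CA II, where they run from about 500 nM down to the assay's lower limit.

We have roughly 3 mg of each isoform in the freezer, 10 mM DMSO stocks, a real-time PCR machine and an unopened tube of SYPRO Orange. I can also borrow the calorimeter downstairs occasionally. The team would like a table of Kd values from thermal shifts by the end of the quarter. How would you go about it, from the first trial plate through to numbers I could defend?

I'd titrate all fifteen by thermal shift and anchor the results with a few calorimetry (ITC) runs. A 20 µL well at 5 µM uses about 3 µg, so you have roughly a thousand wells per isoform.

On the trial plate, test each isoform at 2 and 5 µM, with and without 100 µM acetazolamide, in 50 mM HEPES, 100 mM NaCl, pH 7.5, with 5× SYPRO Orange and 2% DMSO. Avoid chelators, which threaten the zinc, and reducing agents, since IV and XII have disulfides. Seal, spin and heat from 25 to 95 °C at 1 °C per minute, typically reading the ROX channel with passive reference off. You want one clear transition, replicate melting temperatures (Tm) within 0.5 °C and an obvious acetazolamide shift. If an isoform melts poorly, vary the dye and buffer, then try dye-free nanoDSF.

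Next, run eight twofold dilutions from 200 µM, made in DMSO first to keep the solvent constant. Include DMSO controls and an acetazolamide series on every plate, and check each compound once without protein. Repeat on another day, making four plates and about 1.2 mg per isoform.

Fit Tm against concentration with a model that couples binding to unfolding and includes ligand depletion, such as the free Thermott web tool. It needs each isoform's unfolding enthalpy, ideally from published or measured scanning calorimetry, to extrapolate Kd to 25 °C. Tight binders can give double transitions below the protein concentration, so omit those points. Above it, Tm should keep rising, and a plateau starting well above one equivalent suggests insolubility.

A picomolar sulfonamide can instead plateau right at one equivalent, possibly through slow dissociation, and fitting that plateau understates its affinity. If so, check the active protein concentration, add points between 0.5 and 2 equivalents, and fit through the ligand-free Tm and first saturated point. This fix is empirical, so repeat at pH 5, where binding is weaker, using unfolding parameters for that pH. Multiply each Kd by the fractions of deprotonated sulfonamide and enzyme with zinc-bound water, calculated from their pKa values. These intrinsic constants should agree within about twofold.

For ITC, choose two compounds per isoform in the 20 to 500 nM range, starting with 10 µM protein and 100 µM inhibitor in matched buffer and DMSO. Subnanomolar leads need displacement ITC, ITC at a pH that weakens binding, such as 10, or a competition assay.

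Report both repeats, with acetazolamide against literature values, and claim no selectivity below about threefold. Check your stocks by quantitative NMR early, because concentration errors pass straight into Kd.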